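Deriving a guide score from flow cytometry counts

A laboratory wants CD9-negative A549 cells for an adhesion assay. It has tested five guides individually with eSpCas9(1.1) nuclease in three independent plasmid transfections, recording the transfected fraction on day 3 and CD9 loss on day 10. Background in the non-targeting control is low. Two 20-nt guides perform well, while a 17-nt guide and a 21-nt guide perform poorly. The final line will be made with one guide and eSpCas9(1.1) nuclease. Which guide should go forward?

Nuclease scores can undervalue guides destined for D10A nickase pairs, which must be screened as pairs. Here the tested nuclease is also the final editor, so ordinary ranking applies.

Suppose a fraction T of cells is transfected, and a fraction E of those loses CD9. With small background B, the observed negative fraction is K ≈ B + TE. Rearranging gives E ≈ (K − B) / T.

Average E across replicates and take the highest reproducible guide, breaking ties by predicted off-targets. The poor performers can be set aside.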